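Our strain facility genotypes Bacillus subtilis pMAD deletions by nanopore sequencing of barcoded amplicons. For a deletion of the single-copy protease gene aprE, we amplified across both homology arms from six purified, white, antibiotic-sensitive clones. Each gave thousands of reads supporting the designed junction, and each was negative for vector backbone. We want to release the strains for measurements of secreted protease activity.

These reads all come from an amplicon, so their depth describes just one locus. A molecule is sequenced only if it lies between the flanking primers.

Consider two clones. One has lost aprE entirely. The other has the same deletion but gained a copy elsewhere during construction, which can happen despite a single-copy parent. Both supply identical amplicons, and both can lack backbone. No number of reads will separate them, yet the second might still make the protease.

What distinguishes them is the deleted sequence itself, so that is what must be amplified. Place two primers wholly within it, avoiding retained ends and sequence shared with related proteases. Since success is a blank lane, require a product from the parent, none from water, and a product from an unrelated locus in each candidate's DNA.

Release clones that lack the internal product under those conditions. Restreak the others, retest fresh DNA and discard persistent positives.

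The test excludes only the segment amplified. Displaced copies are thinly documented, with frequency and expression unestablished, but checking your own six is cheap.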